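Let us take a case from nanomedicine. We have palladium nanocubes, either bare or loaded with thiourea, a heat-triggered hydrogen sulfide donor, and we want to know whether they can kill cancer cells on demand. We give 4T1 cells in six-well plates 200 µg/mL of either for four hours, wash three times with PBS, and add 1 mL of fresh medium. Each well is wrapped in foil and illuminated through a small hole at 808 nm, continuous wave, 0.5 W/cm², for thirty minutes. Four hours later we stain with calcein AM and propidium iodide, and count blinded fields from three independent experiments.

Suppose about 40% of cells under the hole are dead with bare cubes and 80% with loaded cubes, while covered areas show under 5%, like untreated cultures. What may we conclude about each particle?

The exposure delivers 900 J/cm², so killing by the laser alone deserves a calculation. One millilitre over 9.6 cm² is about 1 mm deep. Water absorbs roughly 0.02 per centimetre at 808 nm, capturing 0.2% of the beam, or 1 mW/cm². Against heat losses of roughly 1 to 2 mW/cm² per degree, warming levels off at about a degree or less. Unpigmented cells and phenol red also barely absorb here, making 40% death from light alone implausible. By comparison, retained palladium absorbing an illustrative 5 to 10% would deposit 25 to 50 mW/cm² at the cells, plausibly enough for lethal heating.

Toxicity from the particles or leaking donor would also affect covered cells. Their baseline death rate excludes a substantial effect over this period, as well as overheating of the whole well.

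Both particles can therefore reasonably be read as killing on demand, locally under illumination, with little acute toxicity in the dark. Bare cubes kill about 40%, most likely photothermally, and loaded cubes about 80%. An illuminated particle-free well should confirm near-baseline death. The extra killing is consistent with heat-triggered hydrogen sulfide release, although assigning that mechanism requires comparable palladium uptake and heating, plus sulfide detection or scavenger rescue.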